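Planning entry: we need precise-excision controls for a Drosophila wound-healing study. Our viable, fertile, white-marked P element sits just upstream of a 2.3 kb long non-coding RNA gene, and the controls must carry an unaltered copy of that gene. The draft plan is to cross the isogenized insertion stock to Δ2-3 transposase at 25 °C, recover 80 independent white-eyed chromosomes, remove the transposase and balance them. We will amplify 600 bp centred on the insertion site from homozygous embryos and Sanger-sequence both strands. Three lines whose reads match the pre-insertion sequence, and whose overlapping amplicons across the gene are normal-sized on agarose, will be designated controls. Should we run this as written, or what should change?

Loss of eye colour reports only loss of white function, so the 80 chromosomes will include internal deletions, footprints and flanking deletions. Sequencing both strands across the insertion site in homozygotes will reject these, and the overlapping amplicons will expose sizeable rearrangements within the gene. Eighty lines is a reasonable starting number, and 25 °C is unremarkable. Transposase can cause changes elsewhere, but removing it and retaining three independent lines gives reasonable protection.

The overlooked material is the chromosome opposite the insertion during mobilization. It is also a repair template. P excision leaves a double-strand break, and end joining usually leaves a footprint, while copying the sister chromatid restores all or part of the element. For an autosomal insertion, a perfectly restored site commonly arises by copying the homologue. Selecting clean reads therefore enriches for gene conversion.

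Conversion tracts can extend a kilobase or more, whereas the proposed reads cover only about 300 bp on either side. If the homologue comes from the transposase or balancer stock, its variants could enter the adjacent gene. Isogenizing the insertion stock does not prevent this. The central read would still match wherever the two chromosomes happen to agree across those 600 bp, and substitutions or small indels farther away would look normal on agarose.

Three lines offer little protection here, because all could copy the same template. Nor can a variant in a non-coding RNA be dismissed as synonymous. The necessary amplicons are already planned, so closing the gap costs only a few additional reads per finalist.

Keep the crosses, but change the acceptance test. Sequence each finalist from the insertion site through the entire 2.3 kb gene, alongside the isogenized insertion stock, and designate three lines with a restored site and a gene identical to that stock's. Imported variants are a risk rather than an established defect, but I am confident that the drafted checks could miss them.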